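A membrane biologist would naturally assume that a "transfer-deficient" mutant lacks only transfer. Yet ATG2A, a protein that passes lipids between membranes, also holds those membranes together, and limited evidence indicates that some such mutants hold them poorly. Their failure in cells could reflect either defect, even when their amount and location are normal.

Enzymologists meet similar trouble when they cut a floppy loop from a DNA-copying enzyme. The customary cut can include one hinge residue that positions the DNA. Activity collapses and the loop is declared vital, although restoring that residue alone revives the enzyme. Each tool is named for only part of what it destroys.

Now consider a proposal about YAP, a protein that activates genes through DNA-binding partners.

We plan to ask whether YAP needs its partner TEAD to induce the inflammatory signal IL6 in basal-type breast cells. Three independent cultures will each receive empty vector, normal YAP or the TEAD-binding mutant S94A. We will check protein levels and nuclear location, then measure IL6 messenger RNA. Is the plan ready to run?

The argument rests on one mutant, with no test of the interactions it is supposed to keep. When functions share a structure, their combined loss gets charged to the famous one. TEAD binding is the famous function here. The counterpart of the hinge is YAP's association with another partner, SRF, and the planned checks would not notice its weakening. TEAD would be wrongly declared necessary.

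The plan needs changing, because S94A disturbs both partnerships. It prevents IL6 induction in these cells, while depleting TEAD boosts it. The central experiment should use normal YAP and silence all the expressed TEAD family members together. Include empty-vector cultures and a control silencing RNA, and confirm that the TEAD-driven genes CYR61 and ANKRD1 decline. Then ask whether YAP's effect above vector survives. If it is undiminished, the evidence is against a need for TEAD.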